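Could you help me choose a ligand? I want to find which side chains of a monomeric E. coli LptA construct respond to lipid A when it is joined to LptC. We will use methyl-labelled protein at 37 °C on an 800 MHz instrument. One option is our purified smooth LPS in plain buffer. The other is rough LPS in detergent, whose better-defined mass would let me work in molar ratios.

Consider what you give up for that defined mass. The variable part of your ligand is also its most hydrophilic part, and a lipid deprived of such a part can become largely inaccessible in water. You then know precisely how much is in the tube, but very little about how much the protein encounters.

With the O-antigen missing, your methyl peaks could stay put at an impressive molar ratio, and you would overlook a real site. Detergent doesn't reliably rescue rough LPS for these proteins, though little detail is available on that failure.

Take the smooth preparation, even though only lipid A interests you. Dose it by mass in matched, detergent-free buffer, beginning near 0.1 mg/mL. Measure peak heights as well as positions each time, since 0.2–0.5 mg/mL can erase a domain's signals in other proteins, probably because they bind slowly tumbling micelles. If heights are steady, work up to about 0.8 mg/mL. Look for modest shifts that cluster on the structure, and don't wait for saturation or fit a Kd.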